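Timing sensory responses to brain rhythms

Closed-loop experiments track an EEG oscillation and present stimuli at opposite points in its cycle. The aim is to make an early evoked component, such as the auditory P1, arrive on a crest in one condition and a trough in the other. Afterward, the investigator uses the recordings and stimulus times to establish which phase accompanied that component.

Use only samples recorded up to the component. Fourier transform that raw window, zero the negative frequencies, double the positive ones, and multiply by a causal band-pass response spanning 75% to 125% of the rhythm's frequency. The inverse transform's last angle gives the phase, though it largely reflects prestimulus activity.

Zero-phase filters can shrink a half-cycle separation to a few tens of degrees within 60 ms, probably by carrying strong later responses backward. Accurate onset phases give no protection, and such convergence does not show mistargeting. Assess targeting causally at onset.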